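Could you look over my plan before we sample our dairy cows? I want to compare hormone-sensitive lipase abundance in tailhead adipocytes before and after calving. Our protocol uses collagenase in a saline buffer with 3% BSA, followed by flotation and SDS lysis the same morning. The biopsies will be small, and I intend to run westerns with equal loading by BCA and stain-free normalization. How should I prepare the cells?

Most people digest with albumin and then wash it off, but enough can survive repeated washes to distort a blot. Your assay and stain-free image would both include it, making lipase look scarcer than it is. Unequal carryover could even resemble an effect of calving. Since you lyse immediately, drop BSA from the start.

1. Make 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin, pH 7.4.
2. Add 0.05% collagenase I and the minced biopsy, then shake at 37°C for 45–60 minutes.
3. Strain through 250 µm nylon and wash the floating layer three times in DPBS with the same glucose and gentamicin concentrations.
4. Mix two volumes of cells with one of 1% SDS plus protease inhibitors. Spin at 14,000 × g for 10 minutes and assay the aqueous phase.

Support for unchanged yield is limited. First divide a spare biopsy between your buffer and this one, then check recovery and run an albumin blot.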